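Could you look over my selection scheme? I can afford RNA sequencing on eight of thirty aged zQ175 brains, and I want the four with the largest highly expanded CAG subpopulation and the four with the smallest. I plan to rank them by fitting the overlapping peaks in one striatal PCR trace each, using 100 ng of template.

Your extremes could partly be extreme reactions. In R6/1 striatum, repeat PCRs keep their periodic pattern but give somewhat different peak heights and positions, even with ample template. The same might hold for zQ175.

Run six to eight separate PCRs on one extract, fitting them alike. If the scatter is not well below the gaps you would select on, at least three to five reactions per brain may steady the ranking. Record each peak's mean, standard deviation and recurrence, and flag sporadic ones. Choose your eight brains only after this check.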